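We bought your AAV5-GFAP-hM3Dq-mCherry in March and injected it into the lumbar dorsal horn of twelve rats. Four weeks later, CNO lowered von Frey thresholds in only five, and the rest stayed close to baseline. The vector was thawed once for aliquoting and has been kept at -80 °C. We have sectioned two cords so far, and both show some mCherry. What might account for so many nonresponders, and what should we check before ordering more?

My best bet is uneven expression or misplaced injections, since some mCherry doesn't establish adequate coverage. One thaw is unlikely to have harmed the vector.

Before sectioning more, retest the remaining rats with fresh, fully dissolved CNO (typically 3 mg/kg i.p.) and vehicle several days apart, measuring blind at 30, 60, 120 and 180 minutes. Inject them awake and let them move freely, since anesthesia at dosing can prevent the threshold drop, probably by removing touch and movement input. If nonresponders convert, suspect dosing or timing. Check baselines too, because low thresholds can hide a drop.

Then compare responders and nonresponders for mCherry coverage in the L4 to L5 dorsal horn on the tested side, with GFAP costaining. Patchy or misplaced expression calls for two or three slow injections under the T13 to L1 vertebrae, leaving the pipette in for five minutes. If expression is weak despite good placement, send us the lot number and images before reordering.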